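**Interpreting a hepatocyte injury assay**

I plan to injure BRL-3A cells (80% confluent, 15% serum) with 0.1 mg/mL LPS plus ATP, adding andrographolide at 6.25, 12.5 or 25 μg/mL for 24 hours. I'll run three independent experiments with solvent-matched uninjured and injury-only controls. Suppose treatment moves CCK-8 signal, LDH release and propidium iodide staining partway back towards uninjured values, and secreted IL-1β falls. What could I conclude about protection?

Let's imagine we report protection and turn out to be wrong. What could our controls have missed? Neither contains andrographolide, so we should look first at what the drug does by itself. Our doses are roughly 18 to 71 μM, high enough that slowed growth or toxicity is plausible, particularly at the top. Fewer or sicker cells could secrete less IL-1β, which would look like an anti-inflammatory effect.

Now we follow that explanation through the other readouts. Killing cells should lower CCK-8 and raise LDH release and the propidium iodide-positive fraction. Simply stopping growth could reduce total LDH and cytokine release, but it should also lower CCK-8. We have more metabolic signal together with less membrane damage. Toxicity could be trimming the benefit at 25 μg/mL, but it is a poor explanation for the benefit itself.

Could the assays be fooling us instead? The drug might increase dye reduction per cell, while washing could remove dead cells before staining. However, those detached dead cells would already have spilled LDH into the medium. Our 15% serum adds LDH background, but it adds the same amount to every group. To manufacture this whole pattern, we would need separate, sizeable artefacts in dye reduction, enzyme activity and staining, all pointing towards rescue. That is unlikely.

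So we can conclude that andrographolide partially protects BRL-3A cells against LPS/ATP injury at the doses showing this pattern, with reduced IL-1β release. Drug-only wells would help define the usable dose range, but the conclusion doesn't depend on them. We should stop short of claiming direct inhibition of NLRP3 or pyroptosis, because weaker priming or less membrane rupture could also lower secreted IL-1β. That claim would need further evidence, starting with caspase-1 and gasdermin D cleavage.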